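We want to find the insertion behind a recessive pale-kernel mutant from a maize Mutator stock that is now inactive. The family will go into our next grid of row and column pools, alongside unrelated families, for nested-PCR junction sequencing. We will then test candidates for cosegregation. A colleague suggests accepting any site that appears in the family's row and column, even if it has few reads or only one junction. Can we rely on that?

It is a workable way to build your shortlist, though I wouldn't promise it is more accurate than strict filtering. Without it, you could discard the causal insertion before testing cosegregation. About a quarter of sites in such libraries are one-ended, and counts differ several-hundredfold between insertions. An insertion detected in both pools usually agrees within twofold, but that says nothing about how often one pool misses it.

Sample known carriers, using opposite leaves for row and column, which ought to keep somatic events to one pool. Shift reverse-read starts eight bases left, sum the ends, and normalize by pool totals. Shortlist every site found only in your family's row and column. Genotype any that also appear in other rows and columns.

Check about 20 one-ended or weak calls from the grid against about 20 strong, two-ended ones by locus-specific PCR, using several siblings each. If they confirm about equally, take all your candidates into cosegregation tests with pale and normal kernels. If they don't, confirm each weak candidate first and advance those that pass.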